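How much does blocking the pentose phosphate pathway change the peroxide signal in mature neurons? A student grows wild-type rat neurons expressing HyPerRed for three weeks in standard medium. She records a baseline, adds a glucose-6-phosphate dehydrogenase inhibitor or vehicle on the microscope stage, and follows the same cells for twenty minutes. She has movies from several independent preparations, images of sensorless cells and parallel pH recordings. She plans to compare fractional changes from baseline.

The appropriate calculation follows from writing a cell's fluorescence as F(t) = B + N(t) × q(t). Here B is background, N is the amount of functional sensor, and q is the average signal per molecule, which rises as peroxide oxidizes HyPerRed.

Subtracting background and dividing by baseline gives:

(F(t) − B)/(F0 − B) = [N(t)/N0] × [q(t)/q0].

This isolates the sensor's response provided N stays constant. That assumption can fail when antioxidant metabolism is impaired for days or weeks, because sensors may then go dark more than they do through age alone. Such experiments need proof of sensor function in each group at each age, and an independent damage marker late on.

These neurons, however, spent their three weeks with normal metabolism. They met the inhibitor only after baseline, and only for twenty minutes. There was no prolonged disruption, so N(t)/N0 can be taken as one, leaving the usual expression:

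ΔF/F = (F(t) − F0)/(F0 − B) = q(t)/q0 − 1.

The student can proceed as planned.

1. Correct the movies for drift and outline each cell body.

2. Estimate B from sensorless cells imaged at the same settings.

3. Average the frames before addition to obtain each cell's F0.

4. Calculate ΔF/F for every frame, and average it over the same predefined window in all dishes.

5. Inspect the parallel recordings for pH shifts, as in any HyPerRed experiment.

6. Average cells within each treatment and preparation, then subtract the matching vehicle value to account for handling and ordinary bleaching.

7. Report the mean difference and its confidence interval, using preparations as replicates.

With pH steady, a positive difference indicates greater sensor oxidation, consistent with a rise in peroxide after inhibition. Her existing recordings are sufficient to answer the question.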